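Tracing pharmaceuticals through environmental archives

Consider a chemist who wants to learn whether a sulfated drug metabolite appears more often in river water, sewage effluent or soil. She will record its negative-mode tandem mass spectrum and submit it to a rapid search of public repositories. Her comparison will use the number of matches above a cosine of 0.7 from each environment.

Search scores need checking before hits become counts. For acyl amide lipids measured by positive-mode Orbitrap, most FASST hits miss 0.7 on raw spectra, for unknown reasons. Whether drug metabolite searches lose as much is not established.

The chemist should therefore recompute cosines from raw spectra for a random subset covering all three environments, using her search settings. If nearly all pass, her total stands. Otherwise, she should rescore every hit, retain those above 0.7, report both counts and see whether the environments change order. She then bases her comparison on the retained matches.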